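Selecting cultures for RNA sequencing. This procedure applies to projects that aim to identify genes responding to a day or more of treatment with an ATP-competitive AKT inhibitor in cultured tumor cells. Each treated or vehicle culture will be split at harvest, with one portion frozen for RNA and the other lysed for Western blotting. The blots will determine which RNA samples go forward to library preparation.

The most important choice is to select on signaling downstream of AKT. Extended treatment lowers total AKT signal in some cells, so the familiar demand for matching AKT bands can remove the very cultures you want to sequence.

1. Run about three independent pilots with your own line, inhibitor, dose and duration, each against vehicle. Responses differ between lines, and several keep their total AKT steady.

2. Measure viability in parallel. This helps you distinguish a signaling response from a dying culture, which a faint AKT band alone cannot do.

3. Blot total AKT, pAKT, pS6, actin and either pPRAS40 or pGSK3β. S6 has other inputs, so it needs support from a direct AKT substrate.

4. Assess loading from actin, and rerun uneven lanes. This keeps the loading decision separate from the drug's effect on AKT.

5. For every target, compute fold change = (treated band/treated actin) / (vehicle band/vehicle actin). Never select on pAKT/total AKT alone, because a 50% fall in total AKT doubles it even when pAKT stays put.

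6. Write down numerical limits and the expected pAKT direction from the pilots. A rise is more likely, although falls occur. These inhibitors block phosphorylated AKT, so either direction is compatible with suppressed signaling.

7. If total AKT weakens, take care when using that to interpret gene expression. The cells could hold less AKT, the antibody could be underdetecting its highly phosphorylated form, or a high dose could be acting on other targets. Describe it as protein loss only after confirmation with a second antibody that recognizes a region away from the phosphorylation sites.

8. Adopt a provisional rule under which reduced total AKT is acceptable but optional. Send a treated culture and its vehicle partner for sequencing when loading is even and both pS6 and the direct substrate have fallen by your chosen margins.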